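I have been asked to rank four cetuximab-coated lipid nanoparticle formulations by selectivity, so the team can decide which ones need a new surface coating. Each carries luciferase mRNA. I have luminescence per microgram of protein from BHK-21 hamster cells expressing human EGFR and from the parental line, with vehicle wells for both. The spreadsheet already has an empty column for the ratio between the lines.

That ratio would treat everything in the parental wells as nonspecific. Can I assume that? Cetuximab misses mouse EGFR, but these are hamster cells, and it may recognize their own receptor. A contribution near 1% of the engineered signal would hardly affect a subtraction, yet it could dominate my denominator. I might understate selectivity tenfold and send a good formulation back for recoating.

I need another plate before I rank anything. Both lines will get vehicle, each formulation alone, and each formulation with free cetuximab, added an hour early and left in. I'll start around 80 µg/mL and titrate until inhibition plateaus.

After subtracting each line's vehicle blank, I'll call the unblocked reading U and the blocked reading B. Receptor-dependent delivery is U − B, and I'll rank selectivity by U/B in the engineered cells, provided B is measurably above blank. A reproducibly positive parental U − B would point to hamster EGFR.

The evidence for that route is thin, so I'll include an isotype competitor, which should do nothing, and stain the parental cells. Confirming it would take a knockdown.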